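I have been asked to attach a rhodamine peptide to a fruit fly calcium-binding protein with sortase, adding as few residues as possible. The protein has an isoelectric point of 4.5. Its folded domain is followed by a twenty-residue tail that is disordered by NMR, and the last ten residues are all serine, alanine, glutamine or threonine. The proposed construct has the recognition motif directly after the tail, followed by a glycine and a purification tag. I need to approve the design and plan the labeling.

The last ten residues contain no aspartate or glutamate. Direct fusion to a disordered tail becomes a concern when acidic residues cluster in roughly the five positions before the motif, where they can slow ligation and justify inserting a glycine. This protein is acidic overall, but the stretch that matters is uncharged. Crowding by a folded domain can also call for a spacer, but twenty disordered residues should give ample clearance. I will approve the construct as drawn and label it in the ordinary way.

1. I will keep the glycine that follows the motif, since that is customary whatever comes before it. After purifying the protein, I will record its intact mass and calculate the masses expected for the conjugate and the hydrolyzed form.
2. I will set up a small room-temperature reaction, starting from 50 µM protein and 10 µM heptamutant sortase. The rhodamine peptide will go in at the concentration planned for the full batch, because a large excess of triglycine could give an optimistic picture of the rate.
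3. I will withdraw and quench an aliquot every 30 minutes over four hours, then collect and deconvolute its mass spectrum.
4. To obtain conversion, I will total the areas for conjugate, unreacted protein and hydrolyzed protein, and take the conjugate's share. Solvent adducts will be pooled with the species they came from.
5. I will scale up under the same conditions and stop at the time when product leveled off in the pilot. Then I will remove the enzyme, unreacted protein and free dye peptide.
6. I will compare calcium binding by the conjugate and the native protein, since the motif and dye are still additions.

Nothing about this junction calls for extra residues, so the gene can be ordered today.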